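Reading quickly, I'd take blank reporter cells to mean that a mouse brain extract holds no seeds of α-synuclein, the protein that clumps in Parkinson's disease. Yet seeds can be present and give no signal, possibly because the clumps must also grow fast enough to keep up with the dividing cells. What I take from this is that a test with a second requirement undercounts whatever fails it.

Now for my own job.

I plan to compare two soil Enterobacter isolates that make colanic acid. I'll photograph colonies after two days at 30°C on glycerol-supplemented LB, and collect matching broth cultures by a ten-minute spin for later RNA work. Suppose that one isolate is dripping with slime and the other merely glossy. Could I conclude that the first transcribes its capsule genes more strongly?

Slime, too, asks for more than transcription, and could leave real activity unseen. Capsule expression corresponds to the seeds, and polymer release probably to fast clump growth. I might therefore label my stronger expresser the weaker.

In E. coli K-12, mucoidy can mainly reflect how much polymer is shed, and the less mucoid strain may have much higher expression. For Enterobacter that is only a suspicion, but I must record the ranking as undetermined. I'll settle it by wza RT-qPCR against 16S rRNA in exponential and stationary phases. Since anchored capsule can keep cells suspended, I'll first spin 1 ml at 3,300 × g for 10 minutes and save any cloudy supernatant.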